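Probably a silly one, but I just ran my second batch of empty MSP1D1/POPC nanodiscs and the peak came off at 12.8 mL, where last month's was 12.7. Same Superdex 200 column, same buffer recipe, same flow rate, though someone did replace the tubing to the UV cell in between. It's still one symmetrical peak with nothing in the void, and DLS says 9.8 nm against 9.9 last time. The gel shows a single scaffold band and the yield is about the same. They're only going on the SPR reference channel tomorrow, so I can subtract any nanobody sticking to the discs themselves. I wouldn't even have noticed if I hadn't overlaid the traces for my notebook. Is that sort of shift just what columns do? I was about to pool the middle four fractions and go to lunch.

Yes, that's just what columns do. A 0.1 mL shift is within normal variation between runs, and the new tubing could account for it by itself. With one symmetrical peak, a clear void and essentially the same DLS size, gel and yield, your discs are fine for tomorrow's reference channel.

Pool the middle four fractions, keep them at 4 °C overnight, and note the tubing change beside the overlay. Enjoy your lunch.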